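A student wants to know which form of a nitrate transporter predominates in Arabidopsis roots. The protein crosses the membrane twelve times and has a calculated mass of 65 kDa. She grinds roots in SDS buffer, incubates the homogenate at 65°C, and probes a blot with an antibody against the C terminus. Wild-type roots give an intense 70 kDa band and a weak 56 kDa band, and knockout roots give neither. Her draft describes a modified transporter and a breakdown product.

Proteins rich in transmembrane helices bind SDS unusually, so an intact monomer can run below its calculated mass even when glycosylated. They can also aggregate irreversibly as they denature.

**What else could her two bands be?**

The weak band could be the whole monomer and the intense one an aggregate. Grinding in SDS and warming to 65°C can put most of such a protein in a tidy band only about 25% higher. The knockout cannot settle this, since it lacks both species.

**Which experiment distinguishes the readings?**

She should homogenize roots cold with protease inhibitors, clear the debris, and pellet membranes at 100,000 g for 30 minutes at 4°C. Next she extracts overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors, respins, and leaves the supernatant in reducing SDS buffer overnight, unheated. She runs this next to the same root batch prepared her original way.

**What may she then conclude?**

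If the harsh preparation builds up 70 kDa while depleting 56 kDa, aggregation is likely. An unchanged upper band may reflect real modification. Because detergent and temperature changed together, she cannot say which mattered. She can check by holding mild extract at 37°C for 0 to 2.5 hours, during which an aggregate should accumulate.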